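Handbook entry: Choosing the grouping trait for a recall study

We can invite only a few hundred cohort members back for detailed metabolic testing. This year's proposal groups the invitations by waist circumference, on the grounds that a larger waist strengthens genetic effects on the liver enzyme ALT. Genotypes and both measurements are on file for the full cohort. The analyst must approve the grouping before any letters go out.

1. Derive additive (S_add) and waist-interaction (S_int) scores for ALT, plus an additive waist score (S_waist), in a discovery subset, so that testing stays independent.
2. Verify elsewhere that S_waist predicts waist, because power depends on it.
3. In held-out members, test the product in ALT ~ S_add + measured waist + S_int + S_int×S_waist + covariates. Multiplying by measured waist could instead detect ALT modifying waist's genetics, a bias that survives robust standard errors.
4. Repeat with the traits exchanged and correct for both tests before approving, because the grouping presumes a direction.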